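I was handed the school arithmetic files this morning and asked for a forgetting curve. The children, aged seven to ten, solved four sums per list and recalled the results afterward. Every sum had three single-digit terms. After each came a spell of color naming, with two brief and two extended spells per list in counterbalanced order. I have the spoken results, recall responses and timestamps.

Could the results that waited longest have been easier to begin with? That happens when delay is created by shuffling a fixed mix of long and short sums, because children remember multi-step results worse and those tend to wait less. Here, though, every sum has three terms. Own sum length cannot differ between delays, so it needs no adjustment.

I'll do the usual logistic fit of recall on measured delay, with child and categorical position, scoring against what each child said. I'll note that the curve reflects intervening activity along with time.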